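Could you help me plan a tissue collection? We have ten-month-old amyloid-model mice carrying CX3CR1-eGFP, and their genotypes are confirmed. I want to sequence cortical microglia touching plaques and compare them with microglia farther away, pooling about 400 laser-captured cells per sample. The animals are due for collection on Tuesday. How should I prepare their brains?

Most people either snap-freeze, which leaves eGFP faint, or fix, which sacrifices RNA yield and quality. Use sucrose on unfixed brains instead. On Tuesday, perfuse 20 ml of phosphate-buffered saline (PBS), followed by 20 ml of 20% sucrose in PBS. Refrigerate each brain overnight in 30% sucrose in PBS, and freeze on Wednesday in isopentane at −40 °C. Your microglia should remain visible after ethanol and xylene, and RNA integrity numbers can exceed 8. This rests on one laboratory's experience, so check both on a fully dried trial slide.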